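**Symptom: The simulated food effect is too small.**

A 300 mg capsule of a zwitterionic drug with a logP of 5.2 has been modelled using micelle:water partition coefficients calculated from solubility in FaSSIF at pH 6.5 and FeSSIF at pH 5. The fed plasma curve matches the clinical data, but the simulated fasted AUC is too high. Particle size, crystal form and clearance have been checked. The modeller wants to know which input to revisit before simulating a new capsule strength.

Micellar solubility depends on what the micelles contain as well as on how much bile salt is present. Standard media omit fatty acids, and including oleic acid can cut a lipophilic zwitterion's fasted solubility by about half. Fed solubility may fall near pH 5 yet rise near neutrality. Coefficients from standard media can thus inflate fasted absorption, while a permeability-limited fed curve still looks correct.

**Remedy**

1. Make four media. Standard fasted contains 3 mM taurocholate and 0.75 mM phosphatidylcholine, and its supplemented partner adds 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. Standard fed contains 15 mM taurocholate and 3.75 mM phosphatidylcholine, and its partner adds 6.5 mg/mL oleic acid and 0.72 mg/mL cholesterol. Dry down the mixed ethanolic stocks and take them up in phosphate buffer, substituting acetate at pH 5.

2. Determine fasted solubilities at pH 6.5 and fed solubilities at pH 5, 6.5 and 7, noting final pH. Leave assay room for fivefold changes in either direction.

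3. Give extra vials to further pH values or oleic acid alone. If bile-free blanks cannot be quantified, vary intrinsic solubility in the model to see whether it matters.

4. Fit each fasted and fed pair on its own to S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), beginning with fasted pH 6.5 and fed pH 5. S0 and Si are the aqueous solubilities of neutral and ionized drug, Kn and Ki the corresponding coefficients, B molar bile salt, and W 55.6 M. Never pool the pairs, because the equation cannot distinguish their lipids.

5. Examine the fasted residual first, then the misfit at the unused pH values.

6. Rerun both prandial states with both sets. Favour the supplemented set if fasted clinical exposure supports it. This check matters because the behaviour is not established across compounds.

7. Test cell permeability in subsaturated fasted and fed media at one pH. If it increases with micelle content, consider total concentration as the driver of absorption.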